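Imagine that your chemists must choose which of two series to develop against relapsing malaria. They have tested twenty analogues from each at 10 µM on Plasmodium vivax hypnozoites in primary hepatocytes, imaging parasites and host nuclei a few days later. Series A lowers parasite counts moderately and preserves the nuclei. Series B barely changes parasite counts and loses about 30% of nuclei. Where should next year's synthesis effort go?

Most teams would compare average inhibition and drop B, but its activity is still unresolved. Remember that a damaged hypnozoite gets counted until it is cleared, and clearance seems to need healthy liver cells. B could be potent at doses below those that harm its host.

Before choosing, take every analogue with roughly 20% or more nuclei loss and rerun it tenfold and a hundredfold lower. Then compare the series on reproducible inhibition where nuclei are preserved. B may well prove merely toxic, but only those dilutions can tell you.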